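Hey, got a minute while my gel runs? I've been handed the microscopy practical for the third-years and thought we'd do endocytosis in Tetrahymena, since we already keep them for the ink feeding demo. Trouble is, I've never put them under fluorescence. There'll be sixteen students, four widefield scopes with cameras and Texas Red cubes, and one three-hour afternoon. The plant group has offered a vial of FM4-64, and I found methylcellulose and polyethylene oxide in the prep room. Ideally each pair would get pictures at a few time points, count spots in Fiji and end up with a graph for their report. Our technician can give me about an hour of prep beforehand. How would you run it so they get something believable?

I'd run one live pulse and chase per pair, with two pairs per scope starting ten minutes apart. Your Texas Red cubes should work, though long-pass emission filters give a brighter signal.

Grow a log-phase culture overnight. Have the technician wash it into 10 mM Tris, pH 7.5, and aliquot cells and dye. Make 2% methylcellulose yourself the day before, as it dissolves slowly. Polyethylene oxide is an alternative if yours is high molecular weight (a 6% stock for 900 kDa).

Students add 5 µM FM4-64 for five minutes, spin at 600 g for a minute, promptly replace the buffer, and image at 5, 20, 40 and 60 minutes. For each fresh slide, they mix 3 µl each of cells and methylcellulose, add a coverslip, and wick until swimming stops. Let them practise on unstained cells, which double as the autofluorescence control.

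With time under the coverslip, especially in polyethylene oxide, some cells develop large, dye-filled bodies containing smaller vesicles. These appear to be phagosomes but could get counted as endosomes, so students should image promptly and choose cells with few or none.

Have them photograph five cells per point at a fixed exposure, count with Find Maxima at one prominence per scope, and pool the class data. Exclude the cell edge and large food vacuoles. Counts may fall as vesicles merge. Allow 40 minutes for practice, 80 for the experiment and 60 for analysis.

Do try it once yourself and save the images, so you can show which cells to skip and any pair whose cells won't hold still has something to count.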